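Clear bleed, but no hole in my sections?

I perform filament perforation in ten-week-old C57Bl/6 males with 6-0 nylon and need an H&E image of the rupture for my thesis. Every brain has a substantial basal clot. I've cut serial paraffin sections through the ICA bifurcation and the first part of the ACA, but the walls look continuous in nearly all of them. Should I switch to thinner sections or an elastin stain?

Sectioning the bifurcation follows the usual diagrams, but it probably puts you beyond the hole, which no stain can fix. In C57Bl/6 mice, the filament usually seems to pierce the proximal intracranial ICA, where the vessel bends sharply after entering the skull.

Cut the artery flush with the carotid canal's inner opening while viewing it directly. Keep everything through the proximal MCA and ACA, since sites vary, and section from the canal end. Evidence is limited, so confirm your exit sites in freshly euthanized mice with your filament left in place.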